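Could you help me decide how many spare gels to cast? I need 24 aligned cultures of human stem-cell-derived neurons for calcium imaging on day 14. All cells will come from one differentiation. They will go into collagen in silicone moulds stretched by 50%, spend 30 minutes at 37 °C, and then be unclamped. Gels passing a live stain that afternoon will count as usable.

Variation between differentiations would normally dominate this calculation, but you are using only one. Your yield may depend more on squeezing an already solid material with cells inside, then grading it immediately. Solids transmit forces that liquids relieve by flowing, and injured cells can keep their membranes intact for hours.

Every gel gets that squeeze at unclamping, so your afternoon count could greatly overstate the day 14 supply, and the spares would fail with the rest. This schedule kills most embryonic hippocampal neurons by day 3, probably through mechanical stress. Your neurons may or may not be as sensitive.

Move the release to the first appearance of fibrils, about five minutes after loading at room temperature, and incubate afterwards. Hippocampal neurons survive even 50% with that timing. Run a pilot beside unstretched gels, assess live/dead staining and metabolism on days 3 and 14, and calculate your spares from the fraction still usable then.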